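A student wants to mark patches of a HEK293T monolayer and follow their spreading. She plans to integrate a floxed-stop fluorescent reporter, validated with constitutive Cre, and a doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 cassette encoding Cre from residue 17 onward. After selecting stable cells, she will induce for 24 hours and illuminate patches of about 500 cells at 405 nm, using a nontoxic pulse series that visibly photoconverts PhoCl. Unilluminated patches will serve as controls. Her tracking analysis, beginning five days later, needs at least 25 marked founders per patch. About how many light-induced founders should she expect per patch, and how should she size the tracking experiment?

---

What yield does she need? Twenty-five founders among 500 cells is 5%. That sounds easy, so I check what each validation actually shows.

Is the reporter a concern? Constitutive Cre shows that it works. Is the truncation fatal? I doubt it, since Cre tolerates losing its first residues. Light toxicity is excluded, and five days is ample for fluorescence to develop.

Does visible photoconversion prove that active Cre is released? No. It shows that the chromophore has reacted. The cleaved pieces must still separate, which is slower and can be incomplete. This design has two cages, so full release needs two successful events on one molecule. If each succeeds a fifth of the time, only 4% of the molecules are fully freed. Those also keep PhoCl remnants. Four Cre molecules must then assemble on two loxP sites, so low concentrations are penalized steeply.

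Will there be enough protein to absorb those losses? I am doubtful. Transient transfection can supply a large excess. An integrated cassette induced for one day usually supplies much less, and it faces a chromosomal target. The constitutive Cre test bypassed all of these limits.

Could she see marked cells anyway? Yes. Any leak during selection or induction leaves a permanent mark. Those cells then divide, so a count on day five could look encouraging with few real founders. Only the excess of independent clones over the unilluminated patches counts.

My planning estimate is about zero to five light-induced founders per patch, possibly indistinguishable from background. That is a mechanistic judgment. I am moderately confident she will fall short of 25, and less sure of the exact count.

She should not size the tracking experiment around this construct yet. Extra patches cannot fix a minimum that applies to each patch. She should first run one small pilot in the stable line, comparing lit and dark patches. Unless the excess reliably clears 5%, she should change the marking method.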